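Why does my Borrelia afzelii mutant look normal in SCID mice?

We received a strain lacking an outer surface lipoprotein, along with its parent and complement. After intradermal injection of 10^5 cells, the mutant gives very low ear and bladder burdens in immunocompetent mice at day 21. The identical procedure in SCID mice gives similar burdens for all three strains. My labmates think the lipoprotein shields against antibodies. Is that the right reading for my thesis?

The distance between a mutant and its parent depends on dose as well as host. An inoculum that exposes a weakness in normal mice can hide it in SCID mice, probably because both strains approach a maximum burden. Your result therefore leaves the antibody question open.

Run parent and mutant in SCID mice at 10^5, 10^4 and 10^3. This effect has not been widely characterized, so the useful range for your isolate needs testing. Pick a dose that gives consistent, clearly detectable parent infection and separates the strains. Then verify it with all three strains in new mice, around ten each, and put the whole series in your thesis.

If the mutant falls behind, the lipoprotein has a job that matters without B or T cells, though antibody protection could be a second one. If it keeps pace even near the parent's infectious threshold, check timing in normal mice. A deficit at the injection site by day three argues against your labmates' explanation, whereas one that appears with adaptive responses makes immune dependence believable.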